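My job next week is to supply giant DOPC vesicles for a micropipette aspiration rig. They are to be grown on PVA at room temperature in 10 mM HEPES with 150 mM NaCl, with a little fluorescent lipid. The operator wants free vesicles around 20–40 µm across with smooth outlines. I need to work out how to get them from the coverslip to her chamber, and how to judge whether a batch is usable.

The NaCl decides how I collect these. At 150 mM, DOPC swells into crowded hemispheres that stay attached to the PVA. A tap, which would serve in low-salt Tris, would give her packed clusters with little she could pick up singly. Sonication is no rescue, since even a few seconds in the bath adds tubules and debris. Gentle pipetting is what frees single vesicles.

I'll use a microsyringe to spread 5 µl of 1 mg/ml lipid evenly over a 22 mm circle of dried PVA. After at least two hours under vacuum, it gets 1 ml of buffer for about an hour, and I'll look at the film under fluorescence.

Then comes the part to get right: I'll hold the tip just above the surface and gently draw 200 µl up and down, without knocking the chamber. I expect free vesicles of roughly 10–100 µm, which covers her range. I'll move them with a cut tip into a chamber coated with 3 mg/ml beta-casein and count single, clustered and defective ones before handing over.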